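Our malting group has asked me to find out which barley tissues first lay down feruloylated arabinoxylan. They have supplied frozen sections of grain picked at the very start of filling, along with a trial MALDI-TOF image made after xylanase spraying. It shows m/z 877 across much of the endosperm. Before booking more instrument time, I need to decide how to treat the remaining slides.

These images arise when xylanase releases fragments with their esters still attached. An acetylated fragment at 875 contributes about a tenth of its intensity at 877 through its M+2 isotope. In young wheat, this masks the weak ferulate signal. Barley is less certain, so I will inspect the trial spectra for 42 Da acetyl ladders.

If they appear, I will spray the remaining slides with xylanase plus a ferulate-sparing acetylxylan esterase, raising the esterase dose until the ladders disappear. Only the 877 signal that outlasts 875 will count as ferulate.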